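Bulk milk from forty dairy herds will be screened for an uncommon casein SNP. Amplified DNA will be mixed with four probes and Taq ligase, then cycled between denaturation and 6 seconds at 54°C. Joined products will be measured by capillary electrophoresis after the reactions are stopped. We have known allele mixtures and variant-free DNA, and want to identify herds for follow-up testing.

We will set the positive cutoff from variant-free controls, using their mean product peak area plus three standard deviations. Known mixtures, run for the same number of cycles, will show what allele frequency reliably exceeds it. Herds above the cutoff on repeat testing will be followed up.

Ligation assays that pause for a fluorescence reading in every cycle can accumulate false product during those pauses, which should then be minimised. Here, measurement follows the stopped reaction, so no such hold exists. The controls account for ordinary ligation background, and cycling will proceed as planned.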